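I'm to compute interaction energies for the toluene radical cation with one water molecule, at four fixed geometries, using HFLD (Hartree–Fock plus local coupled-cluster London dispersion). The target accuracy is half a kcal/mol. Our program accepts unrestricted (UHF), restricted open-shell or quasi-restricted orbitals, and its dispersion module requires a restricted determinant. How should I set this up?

The answer is a sum of two pieces, and only one comes with a requirement. In such cases it's easy to impose the requirement on both, and the other piece can lose accuracy for no reason.

Here the piece at risk is the Hartree–Fock interaction energy, since dispersion hardly changes with the reference. For aromatic cations with water, a restricted reference typically leaves errors of 0.5–1 kcal/mol, which would use up my whole allowance. I can't predict their sign.

So I'll take the Hartree–Fock term from UHF, which usually brings the error down to a few tenths, despite its poor showing in MP2. I'll run UHF on the complex and fragments, form the counterpoise-corrected difference, and add dispersion computed with quasi-restricted orbitals. I'll read ⟨S²⟩ for the complex and cation, and compute restricted totals as well only if contamination is strong, taking 0.2 above the ideal 0.75 as a rough warning.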